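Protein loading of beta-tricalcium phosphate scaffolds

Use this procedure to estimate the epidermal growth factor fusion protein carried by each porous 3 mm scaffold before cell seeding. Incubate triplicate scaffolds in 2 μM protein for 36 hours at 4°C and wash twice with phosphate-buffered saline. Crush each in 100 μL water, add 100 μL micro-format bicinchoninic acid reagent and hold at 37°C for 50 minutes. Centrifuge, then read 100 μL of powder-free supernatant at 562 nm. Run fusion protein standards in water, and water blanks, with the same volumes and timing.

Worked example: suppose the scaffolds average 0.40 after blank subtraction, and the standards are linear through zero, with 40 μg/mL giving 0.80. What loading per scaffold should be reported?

Your samples contain crushed ceramic while the standards and blanks do not, so any colour from the mineral would survive blank subtraction. To matter, it would need to contribute a fair share of the 0.40, for example 0.08 for a 20% error. That is unlikely. The assay depends on reducing copper(II) to copper(I), and neither calcium nor phosphate does that. Beta-tricalcium phosphate is also very poorly soluble in the alkaline reagent, and any copper it adsorbs comes from a large excess. Its most obvious optical effect would be scattering, which you remove by centrifuging and reading clear supernatant.

The other difference is that your standards are dissolved, whereas the sample protein starts on a surface. It does not have to elute, though, because the reagent can reach adsorbed protein and the coloured complex forms in solution. Crushing opens the pores, and 50 minutes at 37°C allows time for access. Adsorbed protein may react somewhat more slowly, giving a modest underestimate, but there is no reason to expect a large one. Using the fusion protein itself as the standard also cancels differences in colour yield between proteins.

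The volumes match as well. Both samples and standards are mixed 1:1 with reagent and read as 100 μL, so neither the dilution nor reading half the mixture needs a correction. Wash buffer left in a 3 mm scaffold should add only several microlitres to 200 μL, roughly a few percent.

The calibration slope is 0.80 divided by 40, or 0.020 per μg/mL. Your reading of 0.40 therefore corresponds to 20 μg/mL in the original 0.100 mL of water. Report an estimated loading of 2.0 μg of fusion protein per scaffold.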